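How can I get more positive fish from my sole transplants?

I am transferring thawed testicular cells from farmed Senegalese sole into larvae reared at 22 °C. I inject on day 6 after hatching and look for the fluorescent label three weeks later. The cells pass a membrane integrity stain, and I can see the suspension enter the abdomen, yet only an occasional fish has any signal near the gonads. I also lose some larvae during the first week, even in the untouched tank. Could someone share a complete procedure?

Best answer: Counts like yours arise because a positive fish needs more than successful delivery. The cells must also reach the developing gonad and stay there, and their chances depend on the host's stage. On day 6, sole are still pelagic, and despite their immature immunity, you can expect about one positive in ten at most. At the start of metamorphosis, expect nearer one in four. By its end, the rate is low again, possibly because the gonad accepts cells only briefly. Your early deaths are probably background losses, since untouched fish die too.

The first two steps are therefore the important changes.

1. Move injection to about day 10 at 22 °C. At other temperatures, consult your hatchery records. Failing that, 220 divided by the temperature in °C gives an untested estimate in days.
2. Check development every day beforehand. Take larvae around 5.2 mm that are just entering metamorphosis, including those with early eye migration. Leave fully settled ones behind.
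3. Use testis frozen as fragments in L-15 with 1.5 M DMSO, 0.5% BSA and 5.5 mM glucose. Thaw, dissociate and label with PKH26.
4. Give the larvae one minute in 75 mg/L MS-222 in seawater.
5. Inject about 13 nL into the peritoneal cavity through a ground needle with a 40–60 µm opening.
6. Grow them in replicate tanks at about 20 °C, with uninjected siblings as controls for mortality and autofluorescence.
7. After three weeks, divide the number with labelled cells in the gonadal region by the number examined. Report survival separately.

To size the run, use larvae injected = positives wanted / (survival × 0.27), then add a margin.

Support for this timing is still thin, so try neighbouring days when you have spare material. Also remember that fluorescence does not show that a fish will ever make donor gametes.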